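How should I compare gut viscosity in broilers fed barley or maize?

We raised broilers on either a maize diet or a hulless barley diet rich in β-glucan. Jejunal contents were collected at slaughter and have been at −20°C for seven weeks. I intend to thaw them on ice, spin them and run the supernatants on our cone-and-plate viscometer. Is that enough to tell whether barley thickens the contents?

Add a heating step, because freezing and thawing can erase nearly all the viscosity that β-glucan contributes. The polymer probably aggregates and stays that way on ice, so your barley birds could look just like your maize birds.

Mix each thawed sample, centrifuge at 12,000 × g for 10 minutes and divide the supernatant between two tubes. Seal one, hold it at 80°C for 10 minutes, then mix and cool it. Leave the other unheated. Read both at one temperature and shear rate, such as 20°C and 129 s⁻¹, and report both values.

Do this for the maize birds too, since heat alone can roughly double control viscosity. Your diet effect is heated barley minus heated maize.

The evidence for this step is limited and comes from pigs, so check it on a few new birds if you can, reading their digesta fresh and again after freezing, with and without heat. Heated values show how much thickening can be recovered. For viscosity inside the bird, use fresh, unheated contents.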